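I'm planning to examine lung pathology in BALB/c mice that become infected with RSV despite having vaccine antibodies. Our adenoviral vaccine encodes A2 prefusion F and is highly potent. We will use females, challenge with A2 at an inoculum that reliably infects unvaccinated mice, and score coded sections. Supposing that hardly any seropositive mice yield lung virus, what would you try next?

Mice are only moderately permissive for RSV, but your inoculum already copes with that. More troublesome is that your entry criterion may itself prevent the event you want to study. If protection switches on almost as soon as a response becomes measurable, hardly anyone is both responsive and susceptible, and a harder challenge may only add injury.

Here antibody is the criterion and lung infection the event. You could end up with healthy, protected lungs and call the vaccine safe during breakthrough without having examined any.

For mice this is a suspicion. In cotton rats given A2-based Ad26 prefusion F, tenfold more A2 produces almost no seropositive breakthrough and tends to raise background alveolitis. Breakthrough comes from pairing RSV B Wash 18537, at the standard 10⁵ pfu, with marginal vaccination at 2×10⁵ to 6×10⁵ particles.

Borrow that pairing and recalibrate the numbers. Confirm that a subgroup B strain infects your unvaccinated mice at an ordinary inoculum. Then titrate the vaccine in two- to threefold steps around three quarters seroconversion. Expand only if the pilot shows a workable fraction with both prechallenge antibodies and lung plaques.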